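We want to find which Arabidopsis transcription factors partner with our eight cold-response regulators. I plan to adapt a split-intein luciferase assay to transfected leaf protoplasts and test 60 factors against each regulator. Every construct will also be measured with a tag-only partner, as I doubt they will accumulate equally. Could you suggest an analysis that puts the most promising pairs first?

Background in split-intein luciferase screens of transiently transfected HEK 293T cells rises about fivefold for each tenfold increase in the product of bait and prey tag-only signals. Dividing by that product consequently undervalues pairs at the upper end and hardly improves the ranking. Your protoplasts may behave similarly.

Build a calibration into the experiment. Pick several dozen regulator and factor combinations with no expected connection, spread over the same control values as your candidates, and transfect them in the same batch along with known partners.

Call the pair signal S and the tag-only signals B and P. For the unconnected combinations only, fit log S = α + β·log(B × P), omitting a handful to confirm that their residuals lie flat. If the relationship is loose or curved, examine the luminometer's linearity and quantify the proteins directly. If β is about one, division is sufficient.

With a sound line in hand, flag candidates beyond its range and order your pairs by log S − α − β·log(B × P), using the coefficients from your own protoplasts.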